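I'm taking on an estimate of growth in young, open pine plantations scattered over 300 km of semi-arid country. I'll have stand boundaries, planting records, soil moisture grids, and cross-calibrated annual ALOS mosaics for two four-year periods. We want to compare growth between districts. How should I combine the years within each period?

My districts were imaged on different days and then blended by a supplier. Whenever batches coincide with the groups being compared, batch offsets pass for group differences, and prior processing can make them hard to model.

A wet late satellite path could thus make one district's pines seem the fastest growers.

In natural dry woodland, ALOS stripes can depend only weakly on soil moisture, probably partly because of the provider's adjustments, so my grids may not remove them. For plantations I'll check by looking for jumps between similar stands across path edges. If I find them, I'll compute change for all 16 early–late pairs and flag locally outlying path combinations. Windows must span three or four paths and be large enough that real planting barely affects their statistics. I'll mask areas flagged in most windows, then average each period with years weighted by their surviving pairs.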